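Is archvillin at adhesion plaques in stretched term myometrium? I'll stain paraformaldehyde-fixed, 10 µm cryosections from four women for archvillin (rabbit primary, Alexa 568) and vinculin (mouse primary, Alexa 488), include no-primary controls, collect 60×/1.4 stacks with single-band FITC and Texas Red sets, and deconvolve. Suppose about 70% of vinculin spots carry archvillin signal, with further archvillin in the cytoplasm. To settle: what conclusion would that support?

Let's think about where this kind of colocalization works best. It grew up on thin cultured cells, where adhesions are distinct, background is low and each channel reports one dye. We need to see how much of that carries over to myometrium.

First, could vinculin's Alexa 488 leak into the archvillin channel? To manufacture our result, the leak would have to rival the real red signal. A single-band Texas Red set barely excites Alexa 488 and rejects most of its emission, while the FITC set excludes Alexa 568 well. Leakage would also give every vinculin spot a proportional red copy, whereas about 30% lack signal. This is an unlikely explanation.

Second, fixed tissue has more background than a monolayer, with elastin, collagen and lipofuscin able to glow in both channels. Anything bright enough to account for most of our spots would be obvious in the no-primary sections at matched exposure, so we have that covered.

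Third, can we distinguish plaques from neighbouring cytoplasm in a 10 µm section? Our deconvolved stacks resolve roughly 0.25 µm laterally and 0.6–0.8 µm axially. Term myocytes are enlarged, many micrometres across, with plaques along their edges, so we can separate the periphery from the interior in individual planes. Cytoplasm immediately beside a plaque can still contribute signal, which makes the exact percentage dependent on the threshold. To claim enrichment as well as presence, we would compare plaques with adjacent membrane and cytoplasm using line profiles.

With clean controls, we can conclude that archvillin staining is present at most vinculin-marked adhesion plaques in stretched term myometrium from these four women, at light-microscope resolution, alongside a cytoplasmic pool. That supports archvillin being a plaque-associated protein. It doesn't establish binding to vinculin or, without an unstretched comparison, recruitment by stretch.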